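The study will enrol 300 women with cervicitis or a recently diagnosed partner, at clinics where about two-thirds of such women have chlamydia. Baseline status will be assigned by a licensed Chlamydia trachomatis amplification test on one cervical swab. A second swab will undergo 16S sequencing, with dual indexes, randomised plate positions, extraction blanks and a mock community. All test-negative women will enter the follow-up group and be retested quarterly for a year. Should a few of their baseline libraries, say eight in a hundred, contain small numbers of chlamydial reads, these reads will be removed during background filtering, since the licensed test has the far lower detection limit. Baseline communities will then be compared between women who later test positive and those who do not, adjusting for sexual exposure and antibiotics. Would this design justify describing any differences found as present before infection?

About two hundred of these women will test positive, leaving a hundred to follow. If one swab detects 95% of infections, which I take only as an illustration, about ten infected women will be among that hundred. At such a high prevalence, even a good test leaves enough missed infections to account for all eight libraries with chlamydial reads.

Contamination could also account for them, with so many positive samples being processed nearby. Dual indexes reduce misassigned reads, and the blanks and mock community will indicate how much material strays. Randomising positions keeps leakage from favouring one group, though it does not prevent it. None of this identifies a particular woman's reads as background.

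Does the lower detection limit settle the disagreement? It would be persuasive if both methods sought the same sequence in the same extract. Here, a negative result means that the licensed test did not amplify its own target from a different swab. That swab may have collected few infected cells, or, less commonly, the strain may carry an altered target. In either case the woman remains infected, and her second swab can contain real chlamydial DNA.

A woman missed through sampling is likely to go untreated and may well test positive at three months, when she would be counted as newly infected. If twenty women turn positive and six come from these eight, nearly a third of the cases could have had communities already altered by chlamydia. A consequence of infection would then look like a predisposition to it. Deleting the chlamydial reads leaves the rest of that altered community in place, and adjusting for exposure and antibiotics does not help.

I cannot say how many of the eight are infected, but I would not claim that differences preceded infection on this design. I would keep the reads and test every follow-up participant's baseline sequencing extract with a sensitive assay for a different chlamydial target. I would then describe differences as preceding detectable infection only if they survived excluding women flagged by either method.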